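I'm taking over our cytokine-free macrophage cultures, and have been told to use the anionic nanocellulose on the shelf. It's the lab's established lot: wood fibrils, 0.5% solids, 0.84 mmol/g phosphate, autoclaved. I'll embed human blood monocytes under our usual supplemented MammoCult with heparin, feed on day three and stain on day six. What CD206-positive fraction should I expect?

Being told to use "the anionic one" gives me pause, since a charge label groups together surfaces that cells don't treat alike. The trouble arises when a result from one chemistry is expected of another. In this culture, for reasons nobody has established, carboxylate gives only about 40% positive cells and sulfate about 25%.

But this lot carries phosphate, at the loading and concentration known to work, so there is no substitution to allow for. I should expect roughly 80%, with some spread between donors.

I'll carry on with the shelf stock and the normal recipe. That means one part 10× PBS into 19 parts gel, then one part concentrated cells into 20 parts of the mix, leaving it barely diluted.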